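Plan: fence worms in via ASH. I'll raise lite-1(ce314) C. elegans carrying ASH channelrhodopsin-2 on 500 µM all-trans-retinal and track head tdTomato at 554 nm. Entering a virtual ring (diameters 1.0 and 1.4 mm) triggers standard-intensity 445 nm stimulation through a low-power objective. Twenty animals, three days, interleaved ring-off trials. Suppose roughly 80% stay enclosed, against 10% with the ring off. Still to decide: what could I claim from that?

Let's trace the loop. The head enters the ring, blue light activates channelrhodopsin in ASH, and the worm reverses and turns away. Repeating this should keep it enclosed.

Could blue light do that by itself? Wild-type worms avoid it, and our ring-off trials remove both the light and the channelrhodopsin activation. But we are using lite-1(ce314), which removes most of that avoidance. Any residual response, or heating, would have to turn worms back reliably at repeated encounters to raise confinement from 10% to 80%. That is unlikely at ordinary optogenetic intensities. Animals raised without retinal would provide a useful confirmation.

Could the tracking light stimulate ASH continuously? Channelrhodopsin-2 absorbs weakly at 554 nm, and that light is also present in ring-off trials, so it cannot explain a boundary at the ring.

We can therefore claim that position-triggered optogenetic activation of ASH is sufficient to confine most animals over the trial duration, raising enclosure by about 70 percentage points. This assumes that expression is confined to ASH as described. We should show reversals at ring entry alongside that figure, and describe the result as evoked avoidance, since it doesn't establish that worms learned where the boundary was.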